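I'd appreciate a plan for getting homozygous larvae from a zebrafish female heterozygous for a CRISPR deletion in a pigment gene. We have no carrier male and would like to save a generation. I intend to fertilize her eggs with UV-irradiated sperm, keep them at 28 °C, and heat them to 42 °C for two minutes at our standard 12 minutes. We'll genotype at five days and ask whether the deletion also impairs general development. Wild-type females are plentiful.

A quick run could leave you with a few sickly larvae and the false impression that the deletion harms development. The shock itself causes defects, and how many depends on its timing. Of gynogenetic diploids that appear normal at one day, only about four in ten inflate a swim bladder after a 12-minute start. At 18 minutes it is about six in ten. What we don't know is whether you end up with more from each egg, so settle that using your wild-type females.

1. Fertilize in vitro and hold at 28 °C. Fix and stain unshocked embryos at two-minute intervals to locate the end of pronuclear fusion. Heating around that stage probably explains the better tolerance, although the correspondence isn't exact.
2. Activate several clutches with irradiated sperm. Leave a few eggs unheated to confirm that they develop as haploids, and distribute the rest in equal, counted portions.
3. Give the portions two minutes at 42 °C beginning at 12, 16, 18, 20, 22 or 24 minutes, then return them to 28 °C. Time this carefully, because the benefit at 18 is gone by 20.
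4. As a first sorting rule, save embryos that stall at either one or two cells and then divide regularly. Stall type alone won't identify the healthy ones. Remove any that don't stall, divide irregularly or show acellular patches.
5. Record normal embryos at one day and inflated swim bladders at five. Check ploidy in a sample with chromosome spreads.
6. For each time, divide larvae with swim bladders by all eggs treated, including discards.

When you move to the carrier, about half her doubled embryos should be homozygous for the deletion and half homozygous wild type. Genotype abnormal larvae as well as healthy ones, and judge the deletion against those equally heated siblings.

Treat her eggs at 18 minutes, or a nearby time, if that wins in step 6. If there is no advantage per egg, use your standard 12.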